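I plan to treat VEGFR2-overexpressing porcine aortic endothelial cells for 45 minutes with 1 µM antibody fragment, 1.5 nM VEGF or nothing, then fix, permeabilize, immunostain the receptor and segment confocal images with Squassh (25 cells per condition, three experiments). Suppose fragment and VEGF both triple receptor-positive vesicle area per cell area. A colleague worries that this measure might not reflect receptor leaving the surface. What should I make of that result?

Staining after permeabilization reveals both surface and internal receptor, so the question is what, besides redistribution into vesicles, could triple the segmented area in treated cells alone. Constitutive endosomes and receptor in the secretory pathway are present in the untreated cells too. New synthesis is unlikely to triple those pools in 45 minutes, and cell shrinkage would have to reduce the footprint to a third, which would be obvious in the images.

Surface clusters are the most direct alternative, since confocal sections cannot cleanly separate membrane from cytoplasm at the thin edges of endothelial cells. They would, however, have to supply about two-thirds of all segmented area after treatment. A monovalent, unaggregated fragment has little ability to cross-link receptors, and VEGF is known to drive this receptor into endosomes over this period. Puncta in the thicker perinuclear cytoplasm would make clustering a poor explanation. Masking of the staining epitope by the fragment would tend to reduce the signal, so it would not readily explain an increase.

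The error that need not cancel lies in comparing the two treatments quantitatively. Area is not receptor number, and the vesicular pool depends on recycling and degradation as well as uptake. VEGF promotes receptor degradation, whereas the fragment may route it differently. Equal areas can therefore conceal different amounts of traffic, although slowed recycling would still shift receptor from the surface to the interior.

The result is good evidence that the fragment, like VEGF, causes VEGFR2 to accumulate in intracellular vesicles, most likely at the expense of the surface pool. It should be reported as a threefold increase in receptor-positive vesicle area, consistent with internalization. It does not give the fraction lost from the surface or show equal uptake rates. If that fraction matters, surface biotinylation after treatment would measure it.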